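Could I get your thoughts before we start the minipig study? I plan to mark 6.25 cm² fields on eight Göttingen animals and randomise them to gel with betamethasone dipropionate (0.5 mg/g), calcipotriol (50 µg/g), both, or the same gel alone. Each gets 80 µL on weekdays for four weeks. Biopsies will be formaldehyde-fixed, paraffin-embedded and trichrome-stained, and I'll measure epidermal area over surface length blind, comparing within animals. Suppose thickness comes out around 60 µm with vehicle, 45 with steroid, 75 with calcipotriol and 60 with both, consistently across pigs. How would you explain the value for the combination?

I'm measuring average epidermal depth, which responds to cell number, cell size and swelling. Betamethasone suppresses proliferation and shrinks keratinocytes, while calcipotriol on normal skin tends to cause mildly irritant hyperplasia. Here, one removes 15 µm and the other adds 15.

Could the gel itself move the baseline? It might, by several micrometres as a rough guess, but every field receives it. To manufacture this pattern, it would have to act differently between treatments by something like 15 µm, which seems unlikely.

What would I see if calcipotriol gave no specific protection against the steroid? Independent effects predict 60 µm if additive, or about 56 if proportional, so I would see essentially this result. Both drugs failing in the mixture would also give 60, but each works in that same gel, and the pair can be stably formulated together.

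I would explain the combination as opposing effects that roughly cancel, with steroid suppression of calcipotriol's irritation possibly contributing. Calcipotriol offsets the epidermal thinning, leaving thickness at the vehicle level. That needs no special interaction, though I would want separate measurements before claiming that the barrier or dermal collagen was also preserved.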